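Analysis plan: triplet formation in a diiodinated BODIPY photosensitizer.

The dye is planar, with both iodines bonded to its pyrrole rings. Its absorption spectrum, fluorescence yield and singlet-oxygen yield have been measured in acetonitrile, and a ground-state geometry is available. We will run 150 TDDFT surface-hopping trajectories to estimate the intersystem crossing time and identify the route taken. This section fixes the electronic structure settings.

Functional selection will rest chiefly on the iodine lone-pair (nπ*) and C–I antibonding (πσ*, nσ*) states. Agreement with absorption is insufficient, because the low ππ* states barely couple to each other. Their strong spin–orbit partners are high nπ* charge-transfer states, which B3LYP can underestimate by more than 1 eV, exaggerating mixing.

1. ADC(2) will provide about ten roots per multiplicity, extended until both iodines' nπ* states and the lowest σ* states appear.
2. B3LYP, M06-2X and BHLYP will use the reference's triple-zeta basis and pseudopotential, with the Tamm–Dancoff approximation as in production.
3. Energies, ordering and couplings will be tabulated by orbital character. Functionals that seriously underestimate nπ* or σ* energies will be excluded before ranking. An S1 about 0.4 eV too high is acceptable.
4. The propagated states will include the strongly coupled high ones.
5. Energies and couplings will be rechecked toward the S1 minimum and along out-of-plane bends.

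Absorption will be simulated separately with B3LYP. The functional's effect on crossing times is not established, so we will repeat some trajectories with the runner-up.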